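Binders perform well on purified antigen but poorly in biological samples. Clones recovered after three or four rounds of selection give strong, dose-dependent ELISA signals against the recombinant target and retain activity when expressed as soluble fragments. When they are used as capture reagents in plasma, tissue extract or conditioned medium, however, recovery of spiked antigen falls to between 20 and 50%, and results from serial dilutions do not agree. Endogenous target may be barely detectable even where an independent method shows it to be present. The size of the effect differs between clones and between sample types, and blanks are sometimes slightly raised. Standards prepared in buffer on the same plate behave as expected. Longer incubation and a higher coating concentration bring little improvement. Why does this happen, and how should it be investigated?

The likeliest cause is that something in the sample competes with the binder or masks its epitope. Selection on purified antigen never tests for this, and dense antigen coatings flatter weak binders. Poor spike recovery and disagreeing dilutions, with normal buffer standards, point to matrix interference.

Start by diluting samples from 1:2 to 1:32, adding the same spike to each dilution and subtracting unspiked values. If recovery reaches 80 to 120% with enough sensitivity left, use that dilution and prepare standards in matched, target-depleted matrix. Otherwise, work through these causes in order:

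- A ligand, soluble receptor or carrier may cover the epitope. Suspect this if recovery falls after preincubating the spike in sample while the target stays intact on a western blot. Change epitope, or try acid dissociation and neutralisation, treating standards identically.
- Abundant proteins may occupy a cross-reactive binder. Expose coated wells to target-free matrix, wash, then add standard in buffer. A reduced signal implicates the capture reagent. Try 0.3 to 0.5 M NaCl with 0.05% Tween 20, or change clone.
- The endogenous target may differ in folding, glycosylation or processing. This would explain poor endogenous detection, though not poor spike recovery. Check by immunoprecipitation and blotting with an independent antibody.
- Heterophilic antibodies in plasma may block or bridge reagents, raising blanks. Add a heterophile blocker or about 100 µg/mL of nonimmune IgG.
- Proteases may degrade the target, especially in extracts. Compare recovery on ice with inhibitors against untreated sample.

Rank all clones by recovery in real matrix, since the strongest in buffer may not be the best. Site-specific biotinylation and capture on streptavidin also help, as small fragments often lose activity on plastic.

If none passes, return to the round two output, deplete against target-free matrix and select in solution in 10 to 50% matrix. Use natively folded antigen, falling from 10 to 1 nM, with an off-rate challenge in the last round. Cross-reactive clones can survive depletion and competition, so check whether the matrix or a milk or serum blocker contains a relative of the target by fold or sequence. If so, titrate the purified relative alongside the target, especially when blocker-only wells read high, and keep clones that clearly prefer the target.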